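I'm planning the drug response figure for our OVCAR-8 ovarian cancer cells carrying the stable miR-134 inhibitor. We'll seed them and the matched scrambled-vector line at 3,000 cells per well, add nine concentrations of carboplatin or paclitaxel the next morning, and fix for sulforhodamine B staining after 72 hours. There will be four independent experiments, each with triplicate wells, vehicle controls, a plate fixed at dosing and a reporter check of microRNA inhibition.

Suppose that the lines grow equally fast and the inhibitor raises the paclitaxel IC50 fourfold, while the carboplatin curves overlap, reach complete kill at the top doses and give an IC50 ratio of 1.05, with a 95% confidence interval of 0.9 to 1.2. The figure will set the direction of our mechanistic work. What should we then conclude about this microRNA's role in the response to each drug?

What would the stain actually be counting after three days in carboplatin? It measures attached protein, including that of cells that have stopped dividing and will die later. Because this drug damages DNA gradually, many cells at the middle doses may still be in that state when you fix them. If the inhibitor changes how many eventually survive, your curves could overlap and still conceal real resistance. Replication would repeat that blind spot, and rapid killing at overwhelming doses would not expose it.

I would therefore treat the two results differently. With equal growth and a reporter confirming inhibition, you can conclude that the inhibitor reduces paclitaxel sensitivity about fourfold. For carboplatin, say only that you detected no difference at 72 hours and have not tested longer exposures.

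Then repeat the carboplatin curves at 120 hours, at a density that keeps untreated wells below confluence. A late separation would make a shared survival mechanism worth pursuing, while continued overlap would give you much better grounds for concentrating on paclitaxel.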